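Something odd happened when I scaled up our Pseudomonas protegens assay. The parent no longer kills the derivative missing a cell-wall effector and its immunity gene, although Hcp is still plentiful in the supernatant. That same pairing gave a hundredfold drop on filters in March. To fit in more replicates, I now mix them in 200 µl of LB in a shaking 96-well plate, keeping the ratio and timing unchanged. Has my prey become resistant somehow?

Resistance is very unlikely. The move to shaking liquid almost certainly explains it, because type VI killing needs sustained cell contact, which a filter provides and a shaken well doesn't. Hcp in the supernatant shows that the machine fires, but says nothing about delivery into prey.

You can keep the throughput by mixing in the 96-well plate and competing on agar. Wash the cells, adjust to your March density (OD600 of 1 to 10 is usual), mix at the same ratio and spot 5 µl with a multichannel onto a well-dried rectangular plate. Keep the March temperature and timing. For easier recovery, put one spot in each well of a 24-well plate containing 1 ml of agar, then resuspend in 1 ml of PBS and spot tenfold dilutions on selective plates. Let the competition spots dry fully before incubating, since cells swim apart in a wet film.

To confirm the cause, split one mixture between a filter, an agar spot and a shaking well. Include an attacker lacking the effector or a core gene such as tssM, and count both strains at the start and end. I'd expect the hundredfold drop to return on the filter, with something similar on agar and little or none in liquid.

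If filters work but spots are weak, raise the density and use 2 to 3% agar to limit spreading, or spot onto a sheet of membrane. Low-salt LB can also help, because cells with damaged walls lyse more readily at low osmolarity.

Only if the filter also fails would I suspect the strains. In that case, restreak both from the March stocks, check by PCR that the prey lacks the immunity gene, and make sure your selective plates still exclude the parent.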